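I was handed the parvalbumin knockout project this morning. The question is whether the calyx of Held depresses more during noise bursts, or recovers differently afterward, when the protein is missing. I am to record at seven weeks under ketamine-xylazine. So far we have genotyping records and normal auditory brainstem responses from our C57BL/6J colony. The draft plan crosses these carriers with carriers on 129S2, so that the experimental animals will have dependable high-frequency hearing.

The 129S2 cross is what stops me. Those hybrids fire spontaneously at about double the C57BL/6J rate, and sound barely depresses their synapses, probably because they are tonically depressed already. I could get flat responses from both genotypes and no recovery to fit. Our own mice hear well, so I will stay with young C57BL/6J littermates. I will log each cell's firing in silence and compare genotypes separately under 20 Hz. Since the strain evidence is slim, I will first check that quiet controls drop to around 60% of baseline.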